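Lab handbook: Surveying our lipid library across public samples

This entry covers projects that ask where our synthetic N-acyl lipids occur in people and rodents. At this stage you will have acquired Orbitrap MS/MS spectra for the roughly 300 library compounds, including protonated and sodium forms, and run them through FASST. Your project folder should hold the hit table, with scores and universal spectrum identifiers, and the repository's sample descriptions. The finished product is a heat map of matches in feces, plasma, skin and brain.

A fast indexed search calculates its cosine from simplified spectra, so a high score does not guarantee that the measured spectra agree. Conflicting peaks are probably hidden. For lipids dominated by a few common fragments, counts can be inflated as much as tenfold or so, and you must measure the loss for your own set.

1. **Retrieve the raw spectrum behind every row.** Use a spectrum resolver, or the scan number for local files. Hold back unretrievable rows, because their scores cannot be verified.

2. **Score every pair again without filtering peaks.** Match peaks one-to-one within 0.02 Da and scale both spectra the same way. Use cosine = Σ(aᵢbᵢ)/√(Σa² × Σb²), where the numerator sums matched intensities' products and the denominator includes every peak. This is the essential step, because it lets unexplained peaks lower the score. Browsing selected mirror plots cannot replace it.

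3. **Retain raw cosines above 0.7 with at least three matched ions.** Refine these starting values by viewing borderline plots. Examine sparse sodium adducts by hand, since they may offer just two ions.

4. **Log the surviving fraction per query.** Some lipids may lose far more hits than others, which rules out a blanket correction.

5. **Search our library against established reference libraries.** Keep the same cutoffs and ignore putative entries. Label matches as same compound, equivalent ion (such as water loss), isomer or different structure. Report the proportion of retained hits whose query matches the last two classes. Only known structures are covered, so this is a floor on ambiguity and must not be called a false discovery rate.

6. **Add sample descriptions and draw the heat map last.** State whether cells count spectra or samples. Compare maps from before and after rescoring, and split them by instrument, because our references may favor Orbitrap data.

Blank cells do not prove absence, as mixed spectra can fail. Confirm important matches with standards run identically, looking for retention times within 0.1 minutes and, where measured, collision cross sections within 2%.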